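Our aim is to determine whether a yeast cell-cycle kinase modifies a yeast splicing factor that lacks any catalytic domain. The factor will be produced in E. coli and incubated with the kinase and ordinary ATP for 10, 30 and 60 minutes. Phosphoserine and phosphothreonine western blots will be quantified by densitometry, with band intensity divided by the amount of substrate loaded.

Every blot will include a matched no-kinase incubation from the same preparation, because starting signal cannot be assumed to be zero. Arabidopsis AtUBP1b is already phosphorylated on serine, threonine and tyrosine when purified from E. coli. Whether other proteins behave this way remains open.

We will first blot about 5 µg with and without lambda phosphatase, alongside a known phosphoprotein. Digestion will use 2000 units per 10 nmol in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Removal may be partial, as it appears to be on AtUBP1b's unquantified blots. Blank protein will be used directly. If signal disappears, we will use treated protein with the phosphatase removed. Persistent signal will be examined by Phos-tag gel or mass spectrometry.

Why would a protein that cannot phosphorylate itself carry phosphate? The bacterium's own kinases presumably put it there, although that has not been demonstrated. The comparison holds whatever the source, so we will attribute to the yeast kinase only intensity exceeding the matched no-kinase lane.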